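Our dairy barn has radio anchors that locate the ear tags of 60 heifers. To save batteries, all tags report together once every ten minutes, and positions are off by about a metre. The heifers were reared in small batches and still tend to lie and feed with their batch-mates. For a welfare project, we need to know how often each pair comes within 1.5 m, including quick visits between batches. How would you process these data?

I would estimate positions between reports, while keeping the unprocessed rates as a check on every pair. The estimates can expose visits between near-strangers and still understate the closest friendships.

Each heifer's fitted route is free to miss her reported positions. With error so near your cutoff, a shift of half a metre can part two animals lying side by side. The next minute's estimate has nearly the same shift, so looking more often may not reunite them. Batch-mates are exposed to this all day, and the net change can be negative.

1. Tabulate, per pair and day, the reports that place two heifers within 1.5 m.
2. Give each heifer her own continuous-time movement model and obtain positions for every clock minute. See whether departures from the reports are an appreciable fraction of 1.5 m.
3. Assign a weight of one to same-minute positions inside the cutoff and zero to the rest. If shared bedding matters later, weight delayed visits by exp(−lag/T), taking T as the average time a deposit lasts, and record who followed whom.
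4. Let any close minute make its ten-minute slot count once. Daily slot counts can be compared with your first table, whereas minute totals cannot.
5. Subtract the raw rate from the estimated rate for each pair. Spend most of your effort here. Sort pairs into newly linked, no longer linked, higher and lower, for batch-mates and others separately. Check how far apart the models put heifers that the tags reported together.
6. Repeat with 1 and 2 m cutoffs and different models. Performance in a barn is unverified, and ten minutes may be too coarse. Run some tags rapidly on companions and strangers, thin those records, and measure missed and spurious contacts.
7. Map rare visits from the estimates, but print both rates wherever companions lose contacts. Fitting companions jointly is worth exploring, though I cannot say that it works.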